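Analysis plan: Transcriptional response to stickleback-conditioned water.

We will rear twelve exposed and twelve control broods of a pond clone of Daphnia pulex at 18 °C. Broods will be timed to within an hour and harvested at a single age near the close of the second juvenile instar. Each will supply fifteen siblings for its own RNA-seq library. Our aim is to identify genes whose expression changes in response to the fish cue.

Because harvest falls shortly before a molt, some broods may have entered premolt while others are still in transition. This division can exceed the cue's effect, and a treatment-only model would credit any imbalance to the fish. We will therefore proceed as follows.

1. We will assign sub-stages by overlaying the premolt markers kkv and nvd1 on a PCA of the 500 most variable genes. Such splits are documented in only one clone, so our own data will determine whether one exists.
2. We will cross-tabulate sub-stage and treatment, restrict contrasts to sub-stages replicated in both arms, and list excluded broods. Without a split, none will be excluded.
3. Each brood's phase will be its first principal component score from the two markers' variance-stabilized counts.
4. The primary likelihood-ratio test will compare `~ phase + treatment` with `~ phase`. Unadjusted fold changes will be reported alongside.
5. If the arms' phase ranges do not overlap, we will declare the effects inseparable.

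Adjustment removes responses that act through delayed molting, so phase will also be a secondary outcome.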